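Tiny pits on a fixed immune cell can mark where membrane-bound vesicles once sat. Detergent, added to let antibodies in, dislodges them at well below routine concentrations. The cells remain, and the microscopist undercounts.

In schistosome larvae, a protein-digesting enzyme serves the same purpose. It can erase nerve staining, probably by destroying the antibodies' targets, while cilia still shine. Both specimens look presentable after losing the very thing that was sought.

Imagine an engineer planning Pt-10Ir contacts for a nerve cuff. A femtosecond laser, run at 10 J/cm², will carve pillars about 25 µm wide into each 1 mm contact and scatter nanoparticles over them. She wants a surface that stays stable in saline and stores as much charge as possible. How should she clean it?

She too needs a treatment that may not stop at its target. Her pillars are as sturdy as the cells, but their outgrowths are vulnerable, and losing those would make good texturing seem mediocre.

The obvious choice, an ultrasonic ethanol bath, can break off 5–10 µm pieces within a minute, cutting charge storage and capacitance while leaving a handsome surface. Microscopists can dilute their detergent, but gentler sonication is untested here.

She should use a jet of CO₂ snow. It offers comparable stability and generally higher performance, though fragments up to 2–4 µm still go. Imaging the same spots before and after will let her choose the mildest nozzle distance and duration that clear the nanoparticles. She should then check that the texture survives 45 voltammetry cycles.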